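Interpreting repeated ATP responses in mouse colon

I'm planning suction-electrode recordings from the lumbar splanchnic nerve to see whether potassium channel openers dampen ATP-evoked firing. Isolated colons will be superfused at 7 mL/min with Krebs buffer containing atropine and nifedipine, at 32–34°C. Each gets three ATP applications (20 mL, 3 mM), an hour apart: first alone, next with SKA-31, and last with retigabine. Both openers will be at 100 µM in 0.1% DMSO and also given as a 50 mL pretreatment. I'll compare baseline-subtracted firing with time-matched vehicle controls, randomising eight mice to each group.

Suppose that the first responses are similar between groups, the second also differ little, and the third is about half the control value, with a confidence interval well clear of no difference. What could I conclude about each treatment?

Let's line up each ATP application with its control. Repeated 3 mM ATP could desensitise receptors, and the preparation could run down, but our vehicle colons have the same history. With similar first and second responses, we have little reason to blame either for a halving confined to the treated group's third response.

Next we ask about carryover, because retigabine always follows SKA-31. Roughly 50 minutes of washing passes about 350 mL through the bath. Some lipophilic drug might remain in the tissue, but it would have to do little at full concentration and then halve firing after extensive washout, or strongly potentiate retigabine. The fixed order cannot strictly exclude that, but it is much less likely than retigabine acting through its established ability to reduce excitability.

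Could SKA-31 simply have arrived too late? Our 50 mL pretreatment lasts about seven minutes, at a concentration far above its low-micromolar potency, so even partial penetration should engage its channels. ATP signalling and firing also provide the calcium it needs through routes that nifedipine leaves open.

We can conclude that SKA-31 has little effect on ATP-evoked firing under these conditions, within the limits of that comparison's confidence interval, and that retigabine reduces it by about half. Kv7 opening is the likeliest mechanism, although 100 µM retigabine is not fully selective. If we want to establish that mechanism, we can test retigabine in fresh colons with and without XE991.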